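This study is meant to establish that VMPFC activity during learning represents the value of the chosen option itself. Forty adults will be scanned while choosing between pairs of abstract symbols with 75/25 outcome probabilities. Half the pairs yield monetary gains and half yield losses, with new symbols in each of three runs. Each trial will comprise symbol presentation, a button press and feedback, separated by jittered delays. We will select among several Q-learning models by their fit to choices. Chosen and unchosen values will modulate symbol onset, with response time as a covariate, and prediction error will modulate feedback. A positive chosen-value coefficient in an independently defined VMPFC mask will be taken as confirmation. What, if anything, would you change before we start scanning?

The claim is that VMPFC represents chosen value itself, so I need to ask what else would produce a positive coefficient in this task. Feedback is an obvious candidate, but jitter and a separate prediction error regressor should keep it reasonably distinct from symbol onset. The independent mask avoids circularity, forty participants is respectable, and selecting models on choices does not bias the selection towards the imaging result. New symbols in each run also help separate learning from scanner drift.

Including losses is useful, because signed value and salience then make different predictions. Including unchosen value helps distinguish the chosen option from the overall worth of the pair. Neither feature needs changing.

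What bothers me is that this is a learning task. As people discover the better symbol, they both choose more valuable options and become surer that they are right. VMPFC activity could plausibly follow that confidence. The loss pairs might seem to break the link, since someone can be certain about an option that still loses money. But I would expect people to feel more confident when seeking gains than when avoiding losses, even at equal accuracy. Confidence could then follow chosen value across conditions as well as during learning.

Response time captures only part of confidence, and also reflects motor and valence effects. The difference between Q-values is no substitute either, because it is already spanned by the two value regressors and misses subjective bias. A region coding only confidence could therefore pass the proposed test, and nothing recorded would let me tell afterwards.

I would add a confidence rating on every trial, after the choice and before feedback, with its own jitter and regressor. Rated confidence would modulate symbol onset alongside the existing terms, without orthogonalisation, and confirmation would require chosen value to survive that adjustment. Before scanning, I would run one behavioural pilot to check that value and confidence vary separately enough to estimate both. I am confident this change is needed, though unsure whether the value effect will survive.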